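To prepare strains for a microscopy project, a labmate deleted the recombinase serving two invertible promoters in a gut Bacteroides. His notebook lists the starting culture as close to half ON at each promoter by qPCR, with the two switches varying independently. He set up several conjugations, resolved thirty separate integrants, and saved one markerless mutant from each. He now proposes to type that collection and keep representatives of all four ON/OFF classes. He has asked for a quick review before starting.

A collection like this is a set of snapshots. Promoters flip while the recombinase is present, and each lineage keeps the positions it held when the enzyme disappeared. The mutants therefore tend to reflect the population they came from. Where a promoter strongly favors one direction, or all the mutants share an integrant, whole classes can be missed. The remedy then is to resupply the enzyme to one mutant on a replicating plasmid and cure it after switching has resumed.

Here, both promoters start near half ON and vary independently, which puts each class near one quarter. His mutants also come from separate integrants. He should go ahead as proposed, with no need for a plasmid stage.

The collection is large enough. For 95% confidence of recovering a particular class, n = ln(0.05)/ln(1 − 0.25), which rounds up to 11. With thirty clones, the chance of missing any class is at most about 4 × 0.75^30, well below 1%.

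He should run ON and OFF reactions for both promoters on every mutant, using wild-type DNA to show that all the reactions work. He should then choose several mutants per class, streak them to single colonies, and confirm that neither the intact recombinase gene nor the deletion vector remains. Repeating the typing after passage will establish that the promoters stay put and that no other enzyme is turning them. Should a class be short of isolates, a few more independent deletions are the simplest answer.

Before imaging, he should sequence the invertible regions, since isolates with matching orientations can differ in repeat count and possibly in expression. He should also quantify both transcripts in each class, as the loci may influence one another. Finally, leaving a tube of each strain to stand will reveal any aggregation that could upset density measurements. With those routine checks, the strains will be ready to use.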